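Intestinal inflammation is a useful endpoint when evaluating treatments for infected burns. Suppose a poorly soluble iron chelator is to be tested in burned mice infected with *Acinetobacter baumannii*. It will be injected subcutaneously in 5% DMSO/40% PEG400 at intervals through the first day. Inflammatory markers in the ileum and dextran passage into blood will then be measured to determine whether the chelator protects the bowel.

The proper comparator is the vehicle, given at the chelator's volume, site and schedule. In burned mice infected with *Pseudomonas aeruginosa*, repeated injections of this mixture reduce gut inflammation, leak and bacterial spread by themselves. Untreated controls would let any such benefit with *Acinetobacter* pass for drug activity.

The cause has not been settled. In broth, 40% PEG400 stops *P. aeruginosa* growth and 5% DMSO reduces it, but that does not show what happens in a mouse. The solvents might act on bacteria or inflammation, or the added fluid might resuscitate the burned animal.

The cause makes no difference to the choice of control. It does affect whether reformulating is worthwhile, since another aqueous vehicle would supply fluid too. Before switching, measure the primary endpoint in adequately sized, infected, drug-free groups given vehicle, equal-volume saline or no injections. Keep the vehicle if differences are clearly small, or if both liquids help equally, which points to fluid. If vehicle beats saline by a meaningful margin, the solvents contribute by some route, so pilot a replacement that dissolves the chelator.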